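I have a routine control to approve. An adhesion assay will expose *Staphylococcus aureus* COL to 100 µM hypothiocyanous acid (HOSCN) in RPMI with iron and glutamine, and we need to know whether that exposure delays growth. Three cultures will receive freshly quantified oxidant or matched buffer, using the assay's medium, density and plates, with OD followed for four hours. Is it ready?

This tests one dose in one environment. Susceptibility can change with the surroundings in ways a recipe won't predict, so a negative result misleads when carried elsewhere. HOSCN is a case in point: for unknown reasons, COL pauses for an hour or two at 135–250 µM in rich LB, but hardly at all at 250 µM in supplemented RPMI.

That weaker response will very likely operate here. However, our conclusion is going only to an assay under identical conditions, where any protection will apply equally. Unchanged growth would be a true answer to our question, and no LB result could overturn it. I'll approve the control as written, at 100 µM in RPMI.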